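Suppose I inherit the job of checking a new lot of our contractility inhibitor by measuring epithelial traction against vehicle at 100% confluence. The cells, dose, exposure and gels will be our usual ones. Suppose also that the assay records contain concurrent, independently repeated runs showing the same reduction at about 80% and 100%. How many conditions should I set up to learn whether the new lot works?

One coverage would worry me if the effect might change direction as the sheet closed, as it does with U0126 in a ureteric bud line on 25 kPa gels. Here the records already answer that for our exact cells, drug and gels, with both coverages run together and repeated.

I only need to see the familiar reduction again. I'll set up two conditions, vehicle and the new lot, in replicate at 100%, match their exposure, and report root mean square traction with the coverage stated.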